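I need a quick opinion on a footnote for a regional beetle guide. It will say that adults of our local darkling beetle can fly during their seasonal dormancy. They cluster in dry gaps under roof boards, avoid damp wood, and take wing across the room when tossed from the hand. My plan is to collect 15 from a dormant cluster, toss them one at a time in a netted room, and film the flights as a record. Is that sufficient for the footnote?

Yes, it is. Tossing misleads when dormant beetles fail to respond and are then declared flightless. Fully dormant Luprops tristis, for example, ignore a toss but fly from a wet tile. Your beetles take wing when tossed, and you only need to show that they can fly, so a positive toss settles the matter. A tile test or a dissection would add nothing to that claim. Go ahead with the 15, film clear powered flight, and state how many flew out of how many you tossed.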